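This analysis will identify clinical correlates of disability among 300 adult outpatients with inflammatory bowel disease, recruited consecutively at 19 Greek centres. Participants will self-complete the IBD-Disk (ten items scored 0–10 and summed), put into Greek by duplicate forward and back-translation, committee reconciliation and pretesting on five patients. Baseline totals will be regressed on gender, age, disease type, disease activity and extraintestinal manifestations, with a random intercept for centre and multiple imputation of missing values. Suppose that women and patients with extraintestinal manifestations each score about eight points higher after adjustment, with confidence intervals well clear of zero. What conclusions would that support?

An eight-point difference on this 0–100 scale is informative only if the Greek totals reflect disability. Translation could shift an item's meaning, and a single rating captures each area of life coarsely. However, the IBD-Disk was derived from the established IBD Disability Index, its items concern concrete experiences such as pain, sleep and energy, and the adaptation process described should catch major mistranslations. Summing ten ratings also averages out some imprecision, with the remaining random error mainly widening confidence intervals. To create the whole difference, wording would have to shift one item by eight points, or four items by two points each, selectively in one group. That is unlikely here.

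A more specific concern is that joint pain is one of the ten items, while arthropathy is the commonest extraintestinal manifestation. Some of that association is therefore built into the score. Yet this item would need to differ by eight of its ten available points to explain everything. A rough expectation is two or three, since some affected patients have only skin, eye or liver disease, and others have aching joints without a diagnosed manifestation. Joint pain is also a real source of disability. Repeating the model without that item would show how far the association extends to other areas, and would probably reduce it without removing it.

The results would support the conclusion that female gender and extraintestinal manifestations are each associated with greater self-reported IBD-related disability, by about eight points on average, after accounting for the other modelled factors and centre. Consecutive recruitment at 19 centres makes this reasonably applicable to adults attending similar Greek clinics and supports closer attention to disability in both groups. These are cross-sectional correlates, as the analysis intends, and do not by themselves establish causes or predict how disability will change.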